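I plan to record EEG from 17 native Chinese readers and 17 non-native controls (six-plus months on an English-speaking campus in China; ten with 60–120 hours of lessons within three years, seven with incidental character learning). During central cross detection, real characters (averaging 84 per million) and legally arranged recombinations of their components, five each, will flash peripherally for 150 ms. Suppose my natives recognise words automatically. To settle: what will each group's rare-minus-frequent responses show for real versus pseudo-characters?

Let's start with what the subtraction measures. A rare stimulus evokes a visual mismatch negativity when the brain registers that it breaks the prevailing pattern. Our two sets share components and legal structure, so the main thing separating them is whether the whole character is stored in memory.

Could our controls have stored them too? With 60–120 hours of lessons, we might expect roughly a few hundred characters, mostly the very commonest. Characters at 84 per million are familiar to natives but largely beyond that beginner core. To erase the group contrast, many controls would need to know several of our five well enough to recognise them unattended, peripherally, in 150 ms. That is unlikely, and a recognition checklist afterwards would identify exceptions.

We might also wonder whether five items per set leave accidental visual differences. Shared components limit these, and comparing the same items when rare and when frequent removes their fixed visual responses. Any remaining shape effect should appear in both groups.

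So we expect natives to show a larger early posterior negativity for real characters, roughly 150–250 ms after onset, with a weaker or absent one for pseudo-characters. Both types may produce some response to structural change at other latencies. Controls should show no reliable real-versus-pseudo difference, with mismatch responses small or absent for both. That interaction between group and character type is our signature of automatic word recognition.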